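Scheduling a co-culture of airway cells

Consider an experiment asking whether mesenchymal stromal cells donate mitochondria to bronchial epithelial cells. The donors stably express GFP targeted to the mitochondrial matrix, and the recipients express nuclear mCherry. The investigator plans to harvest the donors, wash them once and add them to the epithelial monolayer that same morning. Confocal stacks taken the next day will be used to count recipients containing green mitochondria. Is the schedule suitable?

Timing matters when donors have been loaded with a dye such as MitoTracker. Such cells keep releasing dye after rinsing, and it can stain the recipients' own mitochondria. They therefore need extensive washing, about a day in dye-free medium and further washes at harvest.

Here, however, the label is a protein that the donors make and import into their mitochondria. It does not diffuse across membranes and accumulate in a neighbor's organelles. There is no excess dye to clear, so an extra day would accomplish nothing, and the same-morning schedule is suitable.

Harvest and count the donors, then add them to the monolayer, using 1:1 as a starting ratio. Grow some recipients alone to establish green autofluorescence, and image all wells with identical settings. Identify recipients by their red nuclei, and examine the stacks to establish that each green structure lies inside the recipient and does not belong to an overlying donor. Divide the number of recipients containing green mitochondria by the number examined, multiply by 100, and report this percentage for each independent culture.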